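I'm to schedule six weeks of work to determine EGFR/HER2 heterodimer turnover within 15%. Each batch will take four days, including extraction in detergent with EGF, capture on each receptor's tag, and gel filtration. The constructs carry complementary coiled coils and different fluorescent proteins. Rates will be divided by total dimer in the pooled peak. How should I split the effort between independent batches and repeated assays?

Before counting replicates, I notice that my denominator is everything within one size window. If a relative of the target falls there too, it is silently included, and repetition reproduces the error. In engineered leaves, a native compound eluting beside taxadiene can mimic improved yield however many plants are tested.

For me, the relative is the EGF-driven EGFR homodimer. If it made up half the pool, true heterodimer turnover could lie anywhere from zero to twice my measurement. That dwarfs 15%.

About half is plausible despite the coils and all three columns. That figure rests on little evidence, from kinase-deleted receptors, and has no established explanation, so I need my own for every batch. I'll start with three batches assayed in duplicate, each with a calibrated fluorescence measurement of the molar EGFR:HER2 ratio, R, and a matched homodimer assay. Assuming two independent species, f = 2/(R + 1), and heterodimer turnover is [observed rate − (1 − f) × homodimer rate]/f. The propagated uncertainty will decide further replication. I'll reserve the last fortnight for EGFR with its dimerization arm, precursor residues 266–281, replaced by a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation, but it isn't validated for purified turnover assays, so I'll measure R again before comparing rates.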